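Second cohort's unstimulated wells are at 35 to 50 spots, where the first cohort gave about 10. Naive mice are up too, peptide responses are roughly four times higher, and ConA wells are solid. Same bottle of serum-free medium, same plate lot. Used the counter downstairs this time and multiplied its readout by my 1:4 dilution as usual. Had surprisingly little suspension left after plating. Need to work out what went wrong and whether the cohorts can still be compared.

I most likely plated about four times too many cells. Background and responses rose together, naive mice included, and an undercount would have made me dilute less, leaving little suspension. Applying the dilution factor twice would have done the opposite.

My first suspect is the downstairs counter's size gate or focus missing small lymphocytes, followed by a slip in my volume calculation. I'll count one fresh spleen suspension on both counters and a hemocytometer, using the same downstairs settings, and check the saved images and my arithmetic. Recorded yields should help too: a normal spleen gives roughly 50 to 100 million cells, so 15 to 25 million would point to undercounting. If the counts hold up, I'll test fresh medium and check the cohort's health records.

The cohorts can't be pooled as they stand. I can estimate the true input and report background-subtracted spots per million, but only as exploratory, since spots don't scale reliably in crowded wells. Comparisons within cohort two should hold if the peptide wells are countable, so I can still ask whether the groups rank alike. Solid ConA wells only confirm that the cells responded.

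For a direct comparison, I'll run frozen cells from both cohorts together, if available, at 250,000 hand-counted live cells per well. Otherwise, I'll repeat the key groups.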